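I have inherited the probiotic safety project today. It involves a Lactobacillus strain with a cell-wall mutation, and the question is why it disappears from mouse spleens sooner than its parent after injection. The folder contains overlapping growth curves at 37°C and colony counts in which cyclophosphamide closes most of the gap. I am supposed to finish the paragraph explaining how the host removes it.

My first instinct is to credit immunity. But mice approach 38°C nightly, where this mutant might fail, and cyclophosphamide can cool them by about 1°C. That alone could rescue it selectively. The evidence is thin and fungal, so I need my own measurements. I will compare mutant-to-parent growth rate ratios at 36, 37, 38 and 39°C and log both groups' core temperatures around the clock. If the ratio is worse at untreated temperatures, I will warm treated mice to match controls. Losing the rescue would point to cooling.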